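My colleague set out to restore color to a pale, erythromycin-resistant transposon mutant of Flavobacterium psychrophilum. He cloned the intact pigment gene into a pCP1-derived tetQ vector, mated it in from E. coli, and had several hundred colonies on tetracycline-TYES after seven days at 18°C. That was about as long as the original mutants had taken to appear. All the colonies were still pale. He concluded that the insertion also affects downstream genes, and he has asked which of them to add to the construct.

Repeat the complementation under gentamicin selection before cloning any more genes. He should exchange the tetQ coding sequence for aac(6′)-aph(2″), leave the expression signals intact, and plate on TYES with 10 µg/mL gentamicin. This marker is usable in erythromycin-resistant mutants.

His conclusion assumes that the pale colonies received the gene. Yet tetracycline plates can carry hundreds of unchanged recipients after six or seven days, and those would naturally stay pale. The familiar wait is no comfort, since true erythromycin-selected mutants and tetracycline background emerge over overlapping periods.

Alongside the repeat, he needs a mating with the plasmid-free donor, matched for cell numbers, agar batch and time. It will also test the gentamicin selection, which has only narrow support across strains. He should check daily, expect colonies around days 3–4, and pick while that control remains bare. Candidates then need restreaking beside the mutant parent and plasmid extraction.

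Downstream effects become worth pursuing only if verified plasmid carriers remain pale. For now, there is no evidence that complementation has been tested.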